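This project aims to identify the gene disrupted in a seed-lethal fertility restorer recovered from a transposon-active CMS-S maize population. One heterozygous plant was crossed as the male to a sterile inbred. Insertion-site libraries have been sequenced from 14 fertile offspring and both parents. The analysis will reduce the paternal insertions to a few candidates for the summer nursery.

**Filtering.** We will retain father-specific insertions detected in at least 12 of the 14 offspring. Restoring mutations arise at many loci, and the cross selects any pollen grain that acquires one, so some offspring may truly lack the target. Greater read depth would not change this.

**Basis for the cutoff.** We provisionally assume an exception rate of e = 0.05. Requiring all 14 would lose the target with probability 1 − 0.95^14, or about half. Two is the smallest allowance giving binomial retention above 95%, and it admits under 1% of unlinked insertions heterozygous only in the father. Because e is poorly known, we will revise it as larger families are genotyped.

**Discordant plants.** Near misses will advance alongside perfect matches. Each absence will be checked by PCR, and confirmed noncarriers will be crossed with CMS-S heterozygotes for the original restorer. Normal kernels will indicate a different restorer and leave the candidate standing. About half defective kernels will indicate allelism and count against it.

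**Confirmation.** Gene assignment will require independent alleles that restore pollen and fail to complement the seed defect.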